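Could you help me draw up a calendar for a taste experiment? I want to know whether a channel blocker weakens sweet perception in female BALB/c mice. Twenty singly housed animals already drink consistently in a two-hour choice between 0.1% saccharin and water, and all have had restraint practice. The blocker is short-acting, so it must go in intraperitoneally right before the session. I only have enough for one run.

Reserve about two weeks before using any blocker, mostly for real vehicle injections. Mice accustomed to restraint can still drink extra water after an unfamiliar injection. Your score, 100 × saccharin / total intake, would then fall and resemble taste loss even with saccharin drinking intact. This is not established for females or saccharin, so treat day 5 as your check.

On days 1 to 4, measure each fluid without injecting, and subtract losses from bottles on an unoccupied cage.

From day 5, inject vehicle immediately before every session, weekends included. Gaps between injections may let the response persist.

From around day 10, review the water column. As a working rule, proceed after three straight injected sessions in which water and preference match the ranges from days 1 to 4. If water is still elevated, keep going, however steady saccharin or total intake looks.

The day after the last vehicle session, give half the mice blocker and half vehicle. Compare each fluid with the final vehicle days. Extra water alone would not establish weaker sweet perception.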